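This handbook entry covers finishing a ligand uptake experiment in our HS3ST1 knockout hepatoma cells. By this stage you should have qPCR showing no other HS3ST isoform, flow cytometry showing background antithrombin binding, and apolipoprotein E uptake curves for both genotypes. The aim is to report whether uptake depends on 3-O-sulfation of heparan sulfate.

1. Assume 3-O-sulfate may remain, possibly most of it. Products can exist without detectable transcripts, and antithrombin ignores many motifs.
2. Quantify several 3-O-sulfated species in lyase digests of both genotypes by LC-MS/MS against carbon-13 standards, because the remainder is too poorly documented to predict. Include tetrasaccharides, since disaccharide analysis misses many sites.
3. If uptake is unchanged, call only the lost structures dispensable, because the ligand may use the survivors.
4. Without mass spectrometry, restrict that claim to HS3ST1-dependent, antithrombin-binding sites, since you have verified no other loss.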